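Can a treatment change the yardstick used to measure it? Applying a voltage to a liquid crystal turns its molecules, which Raman microscopy detects in scattered light. But the voltage also alters the refractive index and distorts the focus, differently at each depth, exaggerating differences in turning.

In certain mutant worms, germ cells enter meiosis yet fail to stain for the standard marker, HIM-3. Nobody knows why, but independent markers reveal the entry. In both cases the condition under study alters the indicator, so the indicator misreports the event.

Worked case.

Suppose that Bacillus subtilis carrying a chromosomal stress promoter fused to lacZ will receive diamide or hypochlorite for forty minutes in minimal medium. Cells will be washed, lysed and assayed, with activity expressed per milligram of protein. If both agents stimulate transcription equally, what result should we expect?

The oxidants correspond to the voltage, and β-galactosidase activity to the scattered light or stain. In mycobacteria, oxidants can depress that activity, probably through enzyme damage or impaired translation. Suspect the same here: both inductions may read low, and unequally, inventing a preference for one agent.

Solvent, survival and promoterless controls would miss this. Compare the agents by quantitative RT-PCR against a steady reference RNA. Trust activity only if each dose spares ready-made enzyme in extract for forty minutes, and leaves a constitutive fusion's activity in proportion to its mRNA. Don't divide by the fraction surviving in extract, since exposure inside cells differs.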